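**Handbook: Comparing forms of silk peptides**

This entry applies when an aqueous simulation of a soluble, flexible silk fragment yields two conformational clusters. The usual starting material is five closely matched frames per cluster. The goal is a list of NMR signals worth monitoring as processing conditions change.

1. **Relax each frame with PM7 inside frozen first-shell waters.** The shell preserves the conformation while local strain eases.
2. **Remove every water.** This is the decisive step. Although waters improve absolute amide proton shifts, their arrangement changes between frames, and the resulting noise can conceal most cluster differences.
3. **Start with empirical predictors such as UCBShift-X.** They are fast and can rival or exceed DFT in discrimination.
4. **Compute referenced GIAO shifts in COSMO (ε = 78.4).** This covers more nuclei, and the continuum's bias largely disappears on subtraction.
5. **Divide each nucleus's difference in means by its pooled standard deviation.** Include them all, since atom type is no dependable shortcut. Values above 3.29 imply less than 10% overlap for equally wide Gaussians.
6. **Prefer signals that methods agree on.** Separation alone does not establish accuracy, especially for amides trading water contacts for internal hydrogen bonds.
7. **Recalculate a small subset with waters restored.** The evidence is limited and inconsistent, so verify that removal reduces scatter for your fragment.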